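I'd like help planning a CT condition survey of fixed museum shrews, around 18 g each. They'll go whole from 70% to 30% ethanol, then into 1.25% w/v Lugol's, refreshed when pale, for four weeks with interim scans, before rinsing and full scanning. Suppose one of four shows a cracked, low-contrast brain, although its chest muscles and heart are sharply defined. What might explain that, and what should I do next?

The survey would go wrong if a sound brain were scored as degraded because iodine had not reached it. Sharp chest muscles and heart do not exclude this, since the skull slows entry. However, a shrew brain is only several millimetres from surface to centre, and four weeks in replenished Lugol's should ordinarily suffice. Incomplete penetration would also leave a bright rim around a dim core that shrinks between scans, and it would not create cracks. It is therefore an unlikely explanation for both features.

The treatment itself could cause damage, because Lugol's can acidify and shrink tissue during long staining. Some shrinkage is likely, but the concentration is mild and the other three brains received the same treatment. It might widen existing cracks, but is unlikely to explain one brain both cracking and losing contrast.

That leaves the specimen's history. Brain autolyses quickly, and fixative reaches it slowly through an intact skull, so it can deteriorate while muscle remains well defined. Freezing before fixation or past drying could add fissures.

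The likeliest explanation is therefore poor original preservation of that brain, probably from delayed or inadequate fixation. The next step is to review its interim scans for early cracks and any advancing stain front, and to check records for collection, freezing and fixation history. Only a front still moving inward would justify another week or two of staining. Otherwise, the brain should be recorded as poorly preserved and excluded from neuroanatomical measurements, with the thorax scored separately and the protocol retained.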